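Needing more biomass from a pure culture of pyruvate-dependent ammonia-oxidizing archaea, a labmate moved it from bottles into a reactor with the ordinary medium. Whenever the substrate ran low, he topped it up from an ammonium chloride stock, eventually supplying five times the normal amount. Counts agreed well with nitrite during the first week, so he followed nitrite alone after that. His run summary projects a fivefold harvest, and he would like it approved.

The top-ups contained ammonium and nothing else. These archaea rely on pyruvate to mop up their own peroxide, and it is lost in the process, so each feed increased the demand on a fixed supply. Cells that run short can stop dividing yet carry on making nitrite. Agreement in the first week therefore cannot support his projection. I would ask for these changes.

1. He should add up all the ammonium, starting medium included, and raise total pyruvate to at least half that molar amount now. Future feeds should carry both compounds. Purity checks become more important, because bacteria can live on pyruvate.
2. He should turn the first week's data into a benchmark by dividing the rise in cells by the rise in nitrite. Around 3–3.5 × 10⁷ cells/mL per mM is typical of *Nitrososphaera viennensis*.
3. He should resume measuring cells, by microscopy or by extracted DNA fluorescence calibrated with qPCR. A flat cell curve under a climbing nitrite curve points to a shortage, and only rising counts demonstrate that the supplement worked.
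4. If he has to harvest today without counting, he should assume the last density he measured, or a known plateau for that medium. Dividing the cells he needs by this density gives a volume, which he must enlarge for handling losses.

The reactor deserves a brief check too. A sensible starting gas is 0.5% CO2 at pH 7.5, as growth is slower on air and conversion can be poorer at 2%. Should he switch to continuous flow, each dilution rate needs its own yield, and a rate chosen for dilute feed should not be reused for concentrated feed. Before reporting kinetics, he should empty and rinse the vessel and add sterile medium. Nitrite appearing promptly would expose a biofilm capable of hiding washout.

The minimum pyruvate requirement has not been pinned down and may vary among strains, so I would approve the projection once his counts support it.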